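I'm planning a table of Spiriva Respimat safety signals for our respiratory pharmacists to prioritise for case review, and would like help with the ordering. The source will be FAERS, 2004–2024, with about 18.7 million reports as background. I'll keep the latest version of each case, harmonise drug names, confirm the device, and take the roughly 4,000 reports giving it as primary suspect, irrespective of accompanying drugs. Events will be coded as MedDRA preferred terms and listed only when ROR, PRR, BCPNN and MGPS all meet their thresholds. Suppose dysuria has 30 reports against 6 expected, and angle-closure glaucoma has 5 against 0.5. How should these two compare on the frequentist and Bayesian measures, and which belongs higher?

Your observed-to-expected ratios are 5 for dysuria and 10 for glaucoma, so ROR and PRR will be near those values, with lower 95% limits of roughly 3.5 and 4.2. Bayesian shrinkage affects five cases much more than thirty.

Other antimuscarinics, including a second LAMA, could contribute to either event. However, they would need to explain around half the dysuria reports to threaten that signal, which is unlikely with Spiriva as primary suspect and duplicate LAMA treatment discouraged. Glaucoma is more fragile, so check co-medication when reading those cases. The device can also put mist into the eye, but that would be a real, preventable product effect.

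Expect glaucoma to lead on ROR and PRR, the Bayesian point estimates to be much closer, and dysuria to lead on Bayesian lower bounds. IC025 should be roughly 1.6 for dysuria against 0.9 for glaucoma. Dysuria's EB05 should be a little above 3, while glaucoma's could fall either side of 2, depending on the fitted prior, so your four-method rule might exclude it. Put dysuria higher for strength of evidence, but flag glaucoma for prompt review regardless, because it threatens sight and there are only five cases to read.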